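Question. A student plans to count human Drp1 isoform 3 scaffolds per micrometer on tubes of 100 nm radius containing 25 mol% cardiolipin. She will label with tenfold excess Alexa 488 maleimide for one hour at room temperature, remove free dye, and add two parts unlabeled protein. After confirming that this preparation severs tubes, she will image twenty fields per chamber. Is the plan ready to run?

Model answer. Her quality check is performed after the reporter has been pooled with normal material. Such a check can pass on the strength of the normal material alone, and so cannot reveal a ruined reporter. Here unlabeled Drp1 could do all the severing while poorly labeled scaffolds go uncounted, making the density too low.

The plan therefore needs another step. Alexa 488 attached this way can leave Drp1 with virtually no lipid-stimulated GTPase activity, although laboratories' results are mixed and she must check her own. She should assay the unmixed probe beside wild type, using 1 µM protein and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. A rate ratio near one means rejection. The probe alone must also remain bound to tubes after ten minutes and a wash.

Replacements need the same scrutiny: BODIPY-FL iodoacetamide can preserve stimulation but may cause aggregation, and GFP impairs Drp1 at either terminus. If a C-terminal mEGFP fusion passes, she can image it at 0.5 µM with 0.5 µM unlabeled protein.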